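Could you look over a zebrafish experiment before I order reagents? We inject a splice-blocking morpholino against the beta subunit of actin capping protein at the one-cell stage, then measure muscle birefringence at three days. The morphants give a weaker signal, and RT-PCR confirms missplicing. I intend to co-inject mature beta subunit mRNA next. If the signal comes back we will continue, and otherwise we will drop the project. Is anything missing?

Make mRNA for the alpha subunit too. Capping protein is an alpha-beta heterodimer whose subunits stabilize each other. The embryo may have too little spare alpha to support injected beta, so your rescue could fail even with a perfectly specific morpholino.

1. Divide each clutch among control morpholino and four knockdown groups, receiving filler mRNA, beta, alpha, or alpha plus beta. Keep total RNA equal.
2. Inject alpha and the mixture without morpholino to reveal overexpression defects.
3. With alpha present, try several amounts of beta and keep the lowest that restores the signal.
4. Blot soluble and total beta with and without added alpha to look for stabilization.
5. Compare every rescue group with both morphants and controls at the same stage.

Recovery with the mixture, but neither mRNA separately, supports a specific defect whose rescue depends on the partner. Beta might work unaided if free alpha is plentiful. The evidence for this precaution comes from a different complex in another animal, so let these injections settle it. Just don't abandon the project because beta alone fails.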